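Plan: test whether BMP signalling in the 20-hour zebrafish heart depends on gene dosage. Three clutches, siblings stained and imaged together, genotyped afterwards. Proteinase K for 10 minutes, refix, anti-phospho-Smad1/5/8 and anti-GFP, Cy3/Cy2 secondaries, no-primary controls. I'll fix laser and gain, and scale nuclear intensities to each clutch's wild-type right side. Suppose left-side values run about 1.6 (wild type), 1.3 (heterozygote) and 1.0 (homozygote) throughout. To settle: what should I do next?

Whole-mount staining with proteinase K derives largely from RNA in situ protocols, where the target survives proteolysis. Here the target is a protein epitope, and ten minutes is a fairly strong digestion for a 20-hour embryo. Some signal could be lost. To create this series, however, the loss would have to track genotype in all three clutches, among siblings processed together before genotyping. Uneven digestion is much more likely to add scatter, and the reproducible elevation on the wild-type left shows that useful epitope survives.

Intensity comparisons also assume similar antibody access and optical depth. A mutant heart could sit differently, but at this stage the myocardium is a thin, shallow cone, and a small displacement is unlikely to erase a 60% elevation or place heterozygotes neatly halfway. Scaling to wild-type siblings also preserves any bilateral change.

The values support dosage-dependent BMP signalling on the left, with each lost copy removing about half the excess over the wild-type right side. The next step is to carry out the plan as written and extract right-side values for every genotype from the same images. Values near 1.0 throughout would indicate a selective loss of left-sided signalling, whereas a parallel decline would indicate a bilateral reduction.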